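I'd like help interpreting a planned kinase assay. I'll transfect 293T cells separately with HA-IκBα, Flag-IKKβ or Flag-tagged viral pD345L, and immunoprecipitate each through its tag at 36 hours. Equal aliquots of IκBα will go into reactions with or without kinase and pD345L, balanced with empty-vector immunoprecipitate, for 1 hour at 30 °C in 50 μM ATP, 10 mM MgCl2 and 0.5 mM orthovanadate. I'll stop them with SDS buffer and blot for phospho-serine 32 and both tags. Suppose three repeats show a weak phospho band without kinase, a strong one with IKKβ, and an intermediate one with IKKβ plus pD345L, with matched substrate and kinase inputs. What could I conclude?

You could conclude that the pD345L preparation partially inhibits IKKβ-dependent phosphorylation of IκBα at serine 32 in vitro.

IκBα made in 293T cells can arrive with some phosphate already attached, and that, perhaps with a little co-purified kinase activity, probably explains the weak band without added kinase. It cannot explain the differences between lanes, however. Every reaction receives an equal aliquot of the same substrate, so all start with the same background, and your no-kinase lane shows that it is small. The rise to a strong band therefore reflects phosphorylation in the tube.

The intermediate band shows that less phosphorylated product accumulates with pD345L present. Matched tag signals rule out unequal substrate or kinase, and the empty-vector immunoprecipitate balances the beads, antibody and nonspecifically bound proteins.

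To quantify the effect, use unsaturated exposures, normalise phospho-serine 32 to HA, and subtract the no-kinase value from both kinase lanes. Then report the pD345L reaction as a percentage of IKKβ alone, giving the mean and spread across your three repeats.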